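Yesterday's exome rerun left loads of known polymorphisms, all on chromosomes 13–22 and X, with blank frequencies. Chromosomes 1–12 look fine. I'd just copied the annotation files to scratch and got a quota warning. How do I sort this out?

Your population frequency file was almost certainly truncated when you hit the quota. These files are usually sorted by chromosome, so a partial copy annotates the early ones and leaves the rest blank. If yours are split by chromosome, the later files are probably missing or empty.

Compare sizes and md5sum results between the originals and the scratch copies. For an indexed VCF, also query a known chromosome 20 SNP in both with tabix. If the data files match, replace or rebuild the index. If the original also fails, download it again.

Free up space or request more, checking both your byte and file count quotas. Recopy with rsync -avc, including indexes, and confirm that it exits cleanly. Verify everything from that transfer, since other databases may be incomplete too. If space is tight, point the pipeline at the originals.

Then rerun annotation and all downstream filtering, because blank frequencies often let common variants pass as rare. Force those steps to run so the pipeline doesn't reuse cached results. Alignment and calling needn't be repeated if their logs are clean and outputs complete. Finally, check that the fraction of variants with frequencies is similar across chromosomes, including the end of 12, where the cut may have fallen.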